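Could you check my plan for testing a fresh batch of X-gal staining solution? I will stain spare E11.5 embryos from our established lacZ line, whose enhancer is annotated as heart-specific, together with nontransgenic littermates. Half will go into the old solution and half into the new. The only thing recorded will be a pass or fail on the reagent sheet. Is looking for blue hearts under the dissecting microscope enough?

Yes, it is. A heart-specific annotation deserves a second look when someone uses it to conclude that the liver is inactive, because certain enhancers with that annotation also stain the embryonic liver. Such a conclusion calls for deliberate liver scoring, with a few apparent negatives sectioned beside controls. Your only output is a verdict on a reagent, and a blue heart shows that the solution works whatever the enhancer does elsewhere.

Genotype the embryos so that each solution receives both transgenic and nontransgenic ones. Fix and wash them together, then stain them in equal volumes, at the same temperature and for your usual time, protected from light. Rinse them and compare the intact embryos side by side under the same illumination.

If neither solution gives blue hearts, check the genotyping and fixation and repeat the test. If only the new one fails, remake it. If the new solution gives the familiar heart pattern about as strongly as the old, and the nontransgenic hearts stay unstained, mark the batch as passed and use it.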